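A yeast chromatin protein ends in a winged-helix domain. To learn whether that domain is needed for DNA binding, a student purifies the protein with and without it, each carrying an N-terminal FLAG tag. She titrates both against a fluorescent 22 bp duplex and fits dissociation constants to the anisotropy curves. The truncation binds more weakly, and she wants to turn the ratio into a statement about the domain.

Consider a simple model with two alternative binding modes. The domain binds with association constant M, and another surface binds with association constant S. The intact protein has affinity M + S, and the truncation has S. Therefore:

R = KD(truncated)/KD(full-length) = 1 + M/S.

Now let the tag reduce S to fS, where f lies between zero and one:

R(tagged) = 1 + M/(fS).

As f approaches zero, the intact protein keeps affinity M, but R grows without limit. The same tag can thus spare one protein and cripple the other. M and S also depend on how much DNA is available to contact, so R can change with length.

She should therefore measure both proteins with and without the tag, or move it to the other end, using about 1 nM duplexes of 20, 40 and 60 bp. If R(tagged)/R(untagged) differs from one beyond replicate error, she should favour the untagged value. The domain is required only if its deletion abolishes binding throughout. The model shows that interference is possible, and only these measurements show whether it occurs here.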